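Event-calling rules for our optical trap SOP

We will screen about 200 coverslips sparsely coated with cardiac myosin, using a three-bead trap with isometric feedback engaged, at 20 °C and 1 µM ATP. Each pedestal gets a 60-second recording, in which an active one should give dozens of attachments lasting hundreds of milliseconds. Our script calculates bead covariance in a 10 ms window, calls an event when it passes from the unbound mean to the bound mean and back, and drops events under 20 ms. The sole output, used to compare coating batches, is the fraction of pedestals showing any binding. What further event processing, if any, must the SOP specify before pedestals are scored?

We only need a yes or no from each pedestal, so we should ask which errors could flip that verdict. Missing short attachments is the obvious candidate. With lifetimes around 300 ms, though, a 20 ms cutoff loses only about six percent of an exponential distribution. An active pedestal still gives us dozens of events, so a dead-time correction would change nothing.

The 10 ms window blurs the start and end of each attachment, and we might occasionally split one event or merge two. That would matter for lifetimes, but either way we have still seen binding. For the same reason, we gain nothing from refining transition times, aligning events or ensemble averaging. Two myosins on one pedestal also leave the verdict intact.

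Isometric feedback deserves a thought because it moves a trap and loads the attached head, changing force and lifetime. We are detecting the loss of coupled bead motion when myosin anchors the filament, however, and that still happens under feedback. At 1 µM ATP, the wait for nucleotide keeps attachments comfortably longer than our window, and every batch experiences the same loading scheme.

Could noise make an empty pedestal look active? Requiring a full passage between the two means and back, lasting at least two windows, rejects most thermal flicker. Still, each recording contains 6,000 windows, and if a single call counts as binding, one stray excursion flips the result. With sparse coating, empty pedestals will be common. Since real activity gives dozens of calls, we can separate the two simply by how we define a positive.

We need no further event processing, and can be confident in the script as written. To cover the risk of an occasional noise call, the SOP should simply define a pedestal as showing binding when it gives at least five called events in its 60-second recording.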